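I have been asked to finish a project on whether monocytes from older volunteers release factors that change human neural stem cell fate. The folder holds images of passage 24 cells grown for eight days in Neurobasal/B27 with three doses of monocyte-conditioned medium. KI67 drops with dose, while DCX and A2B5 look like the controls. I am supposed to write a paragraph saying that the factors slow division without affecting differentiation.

First I need to repeat the assay with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27, alongside Neurobasal/B27. Both get the same conditioned batch, matched cell-free controls and a known differentiation inducer. Neurobasal/B27 can hide differentiation while KI67 still falls, and by passage 24 the glial response may be gone. The evidence for this comes from one line, so I will check ours directly. I will believe the null if it persists in both media while the inducer works. Until then, my paragraph must name the medium and passage and say that masking is possible.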